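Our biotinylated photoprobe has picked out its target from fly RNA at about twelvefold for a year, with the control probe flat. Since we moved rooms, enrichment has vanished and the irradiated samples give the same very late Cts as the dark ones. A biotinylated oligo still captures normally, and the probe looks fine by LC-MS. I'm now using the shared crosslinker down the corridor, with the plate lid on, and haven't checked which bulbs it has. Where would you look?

I'd look at the bulbs first. Shared crosslinkers often carry 254 nm tubes, whereas diazirines and benzophenones need about 350 to 365 nm, and a polystyrene lid blocks 254 nm almost completely. That would make your irradiated samples effectively dark.

1. Read the tube labels and fit 365 nm bulbs, or borrow a 365 nm lamp. Don't just remove the lid at 254 nm, which damages RNA.

2. If they're already 365 nm, suspect a low dose. Check that they all light, then irradiate lid off, on ice, at your old distance for 5, 10 and 20 minutes.

To check without spending RNA, irradiate probe alone and look for its loss by LC-MS. If it photolyses but enrichment stays absent, remake the binding buffer and check RNA integrity.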